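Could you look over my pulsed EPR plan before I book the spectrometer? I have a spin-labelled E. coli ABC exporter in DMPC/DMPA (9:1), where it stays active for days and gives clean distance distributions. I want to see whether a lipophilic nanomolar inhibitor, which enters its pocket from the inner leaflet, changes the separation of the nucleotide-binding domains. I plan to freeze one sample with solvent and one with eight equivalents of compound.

Verify inhibition first, because eight equivalents may do almost nothing in those lipids. Inhibitors entering through the membrane can need roughly 30 times more compound in DMPC/DMPA than in POPE/POPG, possibly through poor penetration. Unchanged distances could then simply mean an empty pocket.

The evidence is narrow, so test your exporter. Reconstitute it in your mixture and in POPE/POPG (4:1) at matching lipid-to-protein ratios. Measure ATPase activity from one to at least 300 equivalents against separate solvent controls. Prepare both EPR samples in whichever lipids permit inhibition at a low dose.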